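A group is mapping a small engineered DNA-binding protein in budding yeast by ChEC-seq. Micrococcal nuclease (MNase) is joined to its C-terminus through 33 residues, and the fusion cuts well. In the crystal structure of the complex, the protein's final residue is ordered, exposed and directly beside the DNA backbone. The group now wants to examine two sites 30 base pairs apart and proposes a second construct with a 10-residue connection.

A tethered nuclease cuts only DNA that it can reach from its anchor. Let d be the distance from the last rigidly held residue to accessible DNA, t the span of any flexible tail, L the linker's span and m the reach of MNase itself. Roughly, cutting requires

t + L + m ≥ d.

Treating the DNA as a straight line, with R = t + L + m, cuts can extend about √(R² − d²) either way from its nearest point.

This crude geometry shows when shortening disappoints. If t is large, reducing L hardly changes R. If another domain makes d large, R can fall below d and cutting stops.

Here the final residue is ordered and beside the backbone, so t is about zero and d is small. Neither difficulty applies, and the linker is the main adjustable part of the reach.

Build the 10-residue construct as proposed. Run the usual calcium time course beside the existing strain, subtract normalised free MNase signal, and compare cut widths at isolated motifs to measure any gain.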